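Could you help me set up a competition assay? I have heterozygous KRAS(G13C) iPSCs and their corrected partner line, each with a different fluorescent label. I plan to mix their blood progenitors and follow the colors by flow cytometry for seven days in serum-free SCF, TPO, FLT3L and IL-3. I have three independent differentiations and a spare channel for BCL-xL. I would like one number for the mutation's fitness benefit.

Plan on one number per medium, because the winner can change. SCF plus FLT3L favors mutant cycling and survival, whereas IL-3 tends to leave mutants outnumbered. Your cocktail alone could make the mutation look simply harmful.

1. Sort lineage-negative CD34+CD43+ cells and mix them 1:1, since mutants produce progenitors less efficiently.
2. Split the mixture among SCF plus FLT3L, the same with IL-3, and all four cytokines. Keep unmixed cultures alongside.
3. Add counting beads at harvest. For each color, cells = viable events × beads added / bead events.
4. Divide the mutant count by the corrected count within each differentiation, and see whether IL-3 moves the ratio below one.
5. Run EdU and Annexin V/7-AAD on separate aliquots, without gating away dying cells, to see what explains the shift.

Leave BCL-xL out of your fitness score. The remaining mutants can express more of it even as their color loses ground.

Not every lab sees this pattern, and it rests on few donors. Let your three differentiations establish its direction and size.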